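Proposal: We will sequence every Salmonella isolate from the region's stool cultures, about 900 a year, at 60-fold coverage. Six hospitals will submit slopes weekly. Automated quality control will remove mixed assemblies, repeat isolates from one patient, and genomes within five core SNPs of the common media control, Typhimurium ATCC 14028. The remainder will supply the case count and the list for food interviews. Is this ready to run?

Review: Not all three filters are alike. The last uses resemblance to a laboratory standard to decide where a sample came from, which works only if the standard has no close relatives elsewhere. An organism distributed to many laboratories may also live outside them, possibly because it escapes repeatedly and each escaped line dies out before changing much. Its sequence then gives no address.

That is the position with ATCC 14028, whose descendants occur in patients, livestock and produce. Your filter would remove real infections along with contaminants, lowering the count and cancelling the interviews that might reveal a food source. A tighter threshold won't help, since many field isolates match stocks exactly.

A match establishes neither contamination nor laboratory exposure, so have the software flag these genomes and retain them. For each, ask every laboratory that handled the specimen whether it uses the strain, and when it last did. Examine the whole assembly: engineered markers indicate laboratory origin, and newly acquired natural plasmids or prophages favour time outside, although most genomes have neither. Interview the patient about food, animals and laboratory contact, and have a fresh specimen tested independently. Keep each symptomatic, culture-positive patient as a provisional case unless independent evidence indicates contamination.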